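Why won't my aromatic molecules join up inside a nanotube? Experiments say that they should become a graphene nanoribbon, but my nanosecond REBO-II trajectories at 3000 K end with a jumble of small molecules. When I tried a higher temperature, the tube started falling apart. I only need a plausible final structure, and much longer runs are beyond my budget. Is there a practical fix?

The likely cause is hydrogen staying attached where new carbon bonds need to form. You can make it leave more readily, but be gentle. Cutting the C–H bond energy by 1 eV or more will probably leave too few edge caps, and you will tend to get cages or a second tube.

Find the C–H attractive term, B·exp(−βr), and replace β = 1.4344 Å⁻¹ with 1.54 Å⁻¹. This takes the bond from 4.53 to around 3.8 eV. Don't casually scale B instead, since a 20% cut already gives about 3.2 eV. Don't delete freed hydrogen either, because it needs to return to the edges.

Ramp at 100 K/ps to 3000 K with a 0.1 fs step, hold for 1 ns and minimize. Do that for β values 0.01 apart between 1.50 and 1.57, as only one or two may suit your molecule. You want lots of hexagons in a nearly flat strip, with one bound hydrogen for every three or four guest carbons.

The recipe rests on a few small systems, so check several packings in your own tube. It is tuned to give a known product and cannot establish real rates or mechanisms.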